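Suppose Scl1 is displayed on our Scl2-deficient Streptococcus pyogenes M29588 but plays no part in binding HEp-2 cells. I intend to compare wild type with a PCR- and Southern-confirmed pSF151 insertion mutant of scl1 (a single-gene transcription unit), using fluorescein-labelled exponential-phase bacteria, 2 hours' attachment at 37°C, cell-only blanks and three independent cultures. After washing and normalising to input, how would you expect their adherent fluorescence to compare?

The fluorescein tags the bacteria, so whatever fluorescence remains after washing, minus the cell-only blank, tracks how many have stuck. Dividing by each strain's input fluorescence corrects for differences in inoculum and labelling. Any growth during the two hours mostly shares the existing dye among daughter cells, so you are essentially measuring the fraction of the inoculum that bound.

As for the mutant, pSF151 cannot replicate in streptococci, and it integrates by homologous recombination to interrupt scl1. That should remove Scl1 from the surface. If Scl1 contributes nothing to HEp-2 binding, attachment is left to the same things that handled it before, such as M protein, lipoteichoic acid and whichever fibronectin-binding proteins this strain carries. Scl2 is absent from both strains, so it doesn't enter the comparison.

Could the insertion change the expression of those other adhesins? The usual route would be a polar effect on downstream genes, but scl1 is transcribed alone, so there are no cotranscribed genes to lose. A stray integration elsewhere is what your PCR and Southern blot check for. That leaves compensation, which would need the bacterium to respond to losing Scl1 by changing other adhesins enough to shift binding. Scl1 is a wall-anchored surface protein, not a transcriptional regulator, and growth in broth doesn't select for better attachment to HEp-2 cells. I see no reason to expect that here.

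So I'd expect the two strains to give about the same normalised adherent fluorescence, with a mutant to wild-type ratio near 1. Both should sit above the cell-only blanks, assuming the parent adheres normally. Your three cultures will scatter somewhat, mostly from washing and monolayer variation, but neither strain should come out consistently ahead.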